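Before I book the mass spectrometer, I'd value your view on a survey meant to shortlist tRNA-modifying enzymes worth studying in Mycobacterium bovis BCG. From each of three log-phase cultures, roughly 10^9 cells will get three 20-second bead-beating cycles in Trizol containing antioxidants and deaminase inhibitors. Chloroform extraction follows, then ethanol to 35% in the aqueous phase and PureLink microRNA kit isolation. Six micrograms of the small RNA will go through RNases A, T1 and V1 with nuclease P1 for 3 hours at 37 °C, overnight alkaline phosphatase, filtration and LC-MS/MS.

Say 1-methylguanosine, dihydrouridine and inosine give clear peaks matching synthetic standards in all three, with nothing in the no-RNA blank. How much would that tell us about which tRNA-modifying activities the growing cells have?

Digestion erases where each nucleoside came from, so my first thought is what else is in that fraction. Some 5S rRNA will probably come along, but to mislead you it would have to carry these modifications, and bacterial 5S is generally unmodified. It would just add ordinary nucleosides, lowering modification levels per microgram without creating your three peaks. Inosine can arise from adenosine during handling, but you've included deaminase inhibitors, and it is expected at the wobble position of bacterial arginine tRNA anyway. The other two are also classic tRNA modifications, and tRNA will dominate your preparation.

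So that result would be good evidence that growing BCG has tRNA guanosine N1-methyltransferase, dihydrouridine synthase and adenosine deaminase activities. Assigning positions and genes would be the follow-up work, but for a shortlist this is what you need. I'd book the instrument and, if those peaks appear, put down TrmD for 1-methylguanosine, the Dus family for dihydrouridine and TadA for inosine.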